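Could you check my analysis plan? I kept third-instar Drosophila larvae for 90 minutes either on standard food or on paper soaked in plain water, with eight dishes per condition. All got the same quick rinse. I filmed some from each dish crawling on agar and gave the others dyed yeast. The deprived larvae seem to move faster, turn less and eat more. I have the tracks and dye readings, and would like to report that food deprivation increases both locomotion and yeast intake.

Data like these arise because larvae that go without food change both how they search and how much they eat. They crawl faster and straighter, and they take more yeast when it is offered.

The interpretation gets harder when larvae are deprived on concentrated sugar. A 20% sucrose solution draws water out of them, so their extra speed can reflect thirst even while their yeast appetite reflects missing protein. That design needs a drinking assay and a recovery period on water. Your larvae, however, sat on plain water throughout, with no concentrated solute to dehydrate them. Thirst does not explain their speed, and you can go ahead with the ordinary comparison.

1. Apply the same tracking rules to both groups. Use the same time window, and exclude collisions and wall contacts in the same way.

2. Calculate each larva's speed as path length divided by time tracked. Calculate straightness as net displacement divided by path length, over segments of equal duration.

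3. Subtract the background from your dye readings, convert them to amounts of yeast with a standard curve, and divide by the number of larvae in each sample.

4. Average each measure within each dish, because larvae that shared a dish are not independent replicates. This gives eight values per condition.

5. Plot those values and compare the conditions with Welch's t-test, or with a model that includes day if you ran the dishes on several days. Give each difference with its 95% confidence interval.

6. State the deprivation time, the wet paper and the rinse in your methods.

If the differences hold up, report that 90 minutes of food deprivation increased locomotion and yeast intake. Your wording is right as it stands, since you withdrew all nutrients together and are attributing the effects to lack of food.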